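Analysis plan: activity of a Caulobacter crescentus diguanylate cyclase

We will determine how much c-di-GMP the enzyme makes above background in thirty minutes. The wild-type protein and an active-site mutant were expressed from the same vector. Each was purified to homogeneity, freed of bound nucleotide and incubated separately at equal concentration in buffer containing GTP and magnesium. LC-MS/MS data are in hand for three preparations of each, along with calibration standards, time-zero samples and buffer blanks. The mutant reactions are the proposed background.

Use the mutant reactions as background, as proposed. Convert peak areas to concentrations, subtract the mutant value from the wild-type value for each pair of preparations, and report the mean difference with its confidence interval. If the mutant is undetectable, state the detection limit. Net production then lies between the wild-type value minus that limit and the wild-type value itself.

This choice would need more care in living cells. A strain lacking its annotated cyclases can retain c-di-GMP from other sources, including pseudogenes with surviving catalytic domains, and expressing a dead cyclase can push that pool below detection. A cellular baseline therefore has to come from an empty-vector strain. The evidence for this comes from one strain, and other laboratories' results are mixed, so it needs checking in each host.

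Our reactions contain one purified protein in defined buffer. There is no existing pool to lower, no second cyclase to inhibit and no degrading enzyme to stimulate. We will inspect the blanks and time-zero samples for carryover as usual, then proceed with the subtraction.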